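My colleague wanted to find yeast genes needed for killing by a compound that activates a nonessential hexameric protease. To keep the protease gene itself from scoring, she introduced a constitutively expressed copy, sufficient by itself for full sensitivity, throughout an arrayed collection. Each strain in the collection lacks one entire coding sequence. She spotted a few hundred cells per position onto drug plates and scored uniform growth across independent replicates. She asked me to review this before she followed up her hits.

Check first what kind of mutation is being scored. Extra copies can fail to mask a drug-activated oligomer when missense subunits trap normal ones in inactive complexes, especially if the mutated locus dominates expression during treatment. Her strains carry complete deletions, which make no interfering subunit, and the added copy alone restores killing. Rare spontaneous mutants would not produce uniform growth in replicated spots this small.

Her design is sound. She should proceed as usual, confirming each hit's identity, remaking the deletion, and checking that restoring the gene restores sensitivity.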